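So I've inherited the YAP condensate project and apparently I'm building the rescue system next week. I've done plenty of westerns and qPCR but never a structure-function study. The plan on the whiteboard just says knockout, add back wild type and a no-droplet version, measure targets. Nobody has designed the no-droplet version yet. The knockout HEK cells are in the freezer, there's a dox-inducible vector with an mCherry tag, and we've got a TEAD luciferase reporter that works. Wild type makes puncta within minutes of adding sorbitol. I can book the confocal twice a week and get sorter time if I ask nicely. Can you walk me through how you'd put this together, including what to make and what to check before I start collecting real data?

Start with the mutant design, and make several. YAP's disordered C-terminal region supports condensation but is also its activation domain, so deleting it would kill transcription whether or not droplets matter.

1. Confirm your isoform, then design three or four variants, such as coiled-coil substitutions and small changes in separate low-complexity stretches. Spare the TEAD-binding region, WW domains, LATS sites and C-terminal PDZ-binding motif. Residues outside these can have other jobs too, so a sweeping change, such as replacing every aromatic, can make droplets look essential when they aren't. Change one residue type at a time and keep the smallest substitution that removes puncta. Which type works for YAP has to be tested, so treat all as candidates.
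2. Clone these alongside wild type, mCherry alone and S94A, a TEAD-binding-defective control, keeping the tag N-terminal.
3. Thaw the knockouts and parental cells, test for mycoplasma, and blot for YAP and TAZ. Check that CTGF, CYR61 and ANKRD1 fall in the knockout. If TAZ masks the difference, knock it down throughout.
4. Screen transiently with 0.2 M sorbitol, imaging live before treatment and over the first 15 minutes. Compare puncta in cells of equal brightness.
5. Make stable pools of wild type, the controls and the best two mutants. Titrate dox from about 10 to 1,000 ng/mL for 24 hours in tetracycline-free serum, aiming for parental YAP levels, then sort on a common narrow mCherry gate.
6. Check full-length expression, nuclear entry, S127 phosphorylation and TEAD co-IP. Confirm that wild type still makes puncta at this expression level and restores reporter activity and targets. Fix that before comparing mutants.
7. Collect three independent experiments, with and without dox and sorbitol, starting with qPCR about three hours after sorbitol. Keep plating density fixed, since it strongly affects YAP, and normalize luciferase to Renilla.

Sorbitol changes YAP signaling and localization too, so puncta under stress don't establish that condensates drive unstressed transcription. One puncta-deficient mutant that still rescues argues against a need for visible condensates, even if the others fail. If every puncta-deficient mutant loses activity, test whether an unrelated condensing domain restores both. Include a Gal4 fusion assay to look for direct damage to the activation domain.

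Next week is realistic for cloning and checking the cells. Allow six to eight weeks for validated lines.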